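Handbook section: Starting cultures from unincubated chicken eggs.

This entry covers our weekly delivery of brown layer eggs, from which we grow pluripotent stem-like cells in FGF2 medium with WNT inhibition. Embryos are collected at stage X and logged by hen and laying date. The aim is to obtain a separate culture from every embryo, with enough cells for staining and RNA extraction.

The usual approach borrows primary mouse embryonic fibroblasts from mammalian protocols, but in this medium they lose roughly nine embryos in ten to differentiation. Use the STO line, on which most embryos yield colonies. Changing the WNT inhibitors will not make up for the wrong feeder.

1. Expand STO in DMEM containing 10% fetal bovine serum. Grow plenty, because every passage needs new feeders.
2. Give two hours of mitomycin C at 10 µg/mL to prevent overgrowth. Wash away the drug and freeze in portions.
3. On the day before dissection, thaw STO onto 0.1% gelatin in 24-well plates so that it can attach.
4. Try each new batch, and your inhibitor doses, on surplus embryos. This protocol has limited support across laboratories and breeds.
5. Break up each area pellucida by gentle pipetting and give it its own well to preserve its identity.
6. Include both IWR-1 and XAV-939. On STO, either alone works for about three embryos in four, and together they work for nearly all.
7. Hold FGF2 at 4 ng/mL, since 10 or 20 ng/mL makes passaging harder. Exclude PD0325901 and CHIR-99021, as each suppresses colony formation.
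8. Replace medium daily. On day two or three, use Accutase for five to seven minutes and transfer to fresh STO in 12-well plates to provide room.
9. Log the fraction of seeded embryos giving flat colonies with large nuclei and conspicuous nucleoli. If it is low, investigate the feeder first.
10. Because appearance is insufficient, stain for SSEA-1, test embryoid bodies for all three germ layers, and measure POUV, SOX2 and NANOG. Expect weaker expression than in fresh blastoderm.
11. Harvest or freeze promptly, and verify recovery after thawing, because the cultures fade after several passages.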